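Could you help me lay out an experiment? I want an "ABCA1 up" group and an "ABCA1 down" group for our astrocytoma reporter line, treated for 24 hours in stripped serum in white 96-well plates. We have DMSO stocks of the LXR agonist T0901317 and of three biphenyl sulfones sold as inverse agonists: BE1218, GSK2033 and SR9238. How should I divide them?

So far, all you have for sorting these compounds is a catalogue description and a family resemblance. Closely related ligands can push one promoter in opposite directions, probably because each favours different partner proteins on the receptor.

Here the obvious division would put all three sulfones in the "down" group, where one is likely to work against the others and make suppression look weak.

In this kind of reporter, BE1218 is a partial activator, whereas GSK2033 and SR9238 suppress. That assignment rests on limited evidence and conflicts with earlier reports, so let your own cells decide. Run a concentration series of each, starting at or below 1 µM, alongside vehicle and T0901317. Calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle), keeping the sign. A plateau near 100 marks a full agonist, a lower positive plateau a partial agonist, and a negative value a suppressor. Use TR-FRET recruitment of the coactivator SRC1 to LXRβ as supporting evidence. Then group by the response at your working concentration, leaving room for an intermediate group containing BE1218.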